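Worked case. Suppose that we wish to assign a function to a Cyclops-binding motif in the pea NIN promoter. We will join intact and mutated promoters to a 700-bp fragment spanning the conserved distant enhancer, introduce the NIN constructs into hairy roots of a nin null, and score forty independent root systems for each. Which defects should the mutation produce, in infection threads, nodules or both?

Expression varies with insertion site, but forty independent root systems per construct should even that out.

Replication cannot correct for an enhancer reduced to little more than its conserved centre. Such a fragment may provide rescue while leaving the gene unusually reliant on its remaining motifs, possibly for want of nearby binding sites or native spacing.

We should therefore suspect that the 700-bp construct will overstate the defect. Both processes might disappear, and the motif be wrongly credited with both. The outcome in pea has to be tested.

Lotus NIN shows the danger: nodule formation needs the Cyclops-binding element with a 1-kb enhancer fragment, but survives its mutation with about 5 kb. For pea, build a second fragment with roughly 2 kb or more of native flank on each side. Measure thread and nodule rescue separately, and make the mutation on whichever fragment comes closest to wild type for both. If both processes are lost, retest with more flank before calling the motif essential for each.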